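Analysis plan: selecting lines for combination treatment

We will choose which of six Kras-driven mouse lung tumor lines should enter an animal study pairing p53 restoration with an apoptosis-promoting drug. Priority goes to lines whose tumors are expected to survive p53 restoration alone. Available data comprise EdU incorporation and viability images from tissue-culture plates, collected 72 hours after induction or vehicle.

Selection will await death measurements in 3D Matrigel. Monolayers can show only arrest when tumors would also undergo apoptosis, so existing data could wrongly nominate lines as needing the second drug.

We will assay embedded colonies and monolayers concurrently, each against its own vehicle. Lines with increases in both intact-gel dead fraction and cleaved caspase-3 will be classed as apoptotic. Those that arrest without dying in gels will receive priority.

Since this format dependence is inconsistent across laboratories, we will check assignments by TUNEL and Ki67 in pilot tumors.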